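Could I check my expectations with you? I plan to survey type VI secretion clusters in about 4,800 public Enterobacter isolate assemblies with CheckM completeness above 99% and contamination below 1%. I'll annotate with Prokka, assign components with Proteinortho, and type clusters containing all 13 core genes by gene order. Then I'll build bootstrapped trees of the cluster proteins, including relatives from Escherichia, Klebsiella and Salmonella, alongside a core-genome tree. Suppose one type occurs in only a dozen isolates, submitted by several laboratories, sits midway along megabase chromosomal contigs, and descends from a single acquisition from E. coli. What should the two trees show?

The two trees follow different histories. The core-genome tree tracks the host chromosomes, while the protein tree tracks the cluster, so a transfer should make them disagree in a specific way.

One concern with a rare, foreign-looking cluster is contaminating E. coli sequence. CheckM counts marker genes and could overlook a small accessory fragment. To explain this pattern, however, the same contaminant would have to enter assemblies from several laboratories and be joined into the middle of long chromosomal contigs each time. That is very unlikely, and Enterobacter genes on both flanks would confirm integration.

A second concern is resolution. A recent transfer leaves few amino acid differences, and sparse E. coli sampling may miss the donor lineage. Either could blur the branching among the carriers and their nearest relatives. Thirteen concatenated core proteins nevertheless supply several thousand positions, which should readily distinguish an E. coli affinity from other cluster lineages, provided the same cluster type is compared and variable VgrG paralogues are handled separately.

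Finally, one entry into the genus does not guarantee purely vertical inheritance afterwards. Losses or onward transfers could separate the carriers on the core tree. A rare chromosomal cluster most simply suggests one small lineage, and later movement would still leave its E. coli ancestry visible.

The cluster tree should therefore show the dozen sequences together on short branches, nested among E. coli sequences or sister to the closest sampled ones, with strong support for that affiliation. The core-genome tree should place the same isolates firmly within Enterobacter, away from E. coli, most likely in one lineage among relatives lacking the cluster. That disagreement is the expected signature of the acquisition, with nesting inside E. coli diversity supporting its direction and a shared insertion site supporting a single integration.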